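A virologist who pellets the vesicles released by flavivirus-infected cells might naturally take the pellet's RNA to be vesicle cargo. Yet virus particles sediment too, and they shield their RNA from enzymes added to clean the sample. Digestion needs the help of moderate heat, which opens the virus while vesicles survive.

Whatever outlasts a clean-up is credited to the compartment collected with it. Consider a bacterial case.

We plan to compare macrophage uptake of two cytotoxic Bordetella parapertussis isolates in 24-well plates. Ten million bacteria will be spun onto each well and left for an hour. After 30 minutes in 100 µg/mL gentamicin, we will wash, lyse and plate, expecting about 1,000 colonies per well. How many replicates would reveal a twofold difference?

Here too, surviving a treatment is the only evidence of being inside, so anything missed outside joins the count. Macrophages correspond to vesicles, gentamicin to the enzyme, and adherent survivors to the virus. If 10,000 survivors remained per well, true counts of 1,000 and 2,000 would read as 11,000 and 12,000. Replication cannot remove that bias.

In the related B. bronchiseptica, a 30-minute kill can require about 1 mg/mL, ten times the usual enteric dose. That figure comes from one system, so for these isolates it is grounds for a pilot. Expose each full inoculum, without cells, to 0.25, 0.5, 1 and 2 mg/mL for 30 minutes. Wash, plate everything, and adopt the lowest dose that repeatedly leaves no colonies. Like the vesicles, the macrophages must stay sealed, so omit the spin, which may hasten damage and let drug in. Then calculate replicate numbers from the variation in the revised assay.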